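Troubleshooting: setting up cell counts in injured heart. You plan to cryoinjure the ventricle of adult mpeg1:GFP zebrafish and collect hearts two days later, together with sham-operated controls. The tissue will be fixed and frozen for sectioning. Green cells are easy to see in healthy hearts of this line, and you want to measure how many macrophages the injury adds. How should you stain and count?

Include an L-plastin co-stain, because good labelling in healthy tissue does not guarantee complete counts after injury. In adult zebrafish retina one to three days after ouabain, mpeg1:mCherry misses some macrophage-like cells while labelling all L-plastin⁺ cells in controls. That observation is visual, and its cause and size are unknown. In your tissue and line it is only a risk, but it would lower the injured count alone.

The following is a workable retinal recipe that may need adjusting for heart.

1. Cut 5 µm cryosections and block for 30 minutes in 20% goat serum.
2. Incubate overnight with rabbit anti-zebrafish L-plastin at 1:10,000. Apply a secondary antibody distinguishable from GFP at 1:200 for one hour, then counterstain with DAPI.
3. In three or four non-adjacent sections per fish, count every nucleus surrounded by L-plastin. This is the step that matters most: record GFP status, but never require GFP for a cell to count.
4. Use matching anatomical regions and report cells per 1000 µm². Injury can change tissue dimensions, so also give counts per 100 µm of a landmark recognisable in both groups.
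5. Stain separate sections for neutrophils with rabbit anti-zebrafish Mpx at 1:200. They may contribute substantially in heart, and L-plastin labels them too.
6. Examine morphology with H&E, using 0.1% hematoxylin for five minutes and 0.5% eosin for one minute. Look for vacuolated cells containing debris. These stains describe the population without proving each cell's lineage.

If your conclusion must rest on GFP, first calculate the GFP-negative fraction of L-plastin⁺ cells in about three injured and three sham fish at peak response. If it is small and similar, use the reporter. If it rises with injury, try anti-GFP staining, and accept the amplified counts only if the gap closes.

Otherwise, report L-plastin⁺ leukocytes, naming them macrophages only as far as morphology or a second marker such as mfap4 allows.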